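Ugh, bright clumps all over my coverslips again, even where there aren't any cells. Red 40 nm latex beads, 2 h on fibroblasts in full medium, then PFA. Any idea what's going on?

Most likely the beads are aggregating before or during dosing and settling onto the glass. I'd consider these causes, in order:

1. They clump on entering the medium, because salt screens their charge before protein can coat them. Bath sonicate the stock for about 5 minutes, predilute in water, then add to complete medium while mixing, just before dosing. Avoid intermediate dilutions in PBS or serum-free medium.
2. The stock has aggregated through age or freezing. Sonicate an aliquot, spin at about 10,000 g for 5 minutes and use the supernatant, checking its fluorescence for losses. Replace it if it has frozen.
3. Beads are sticking to the coverslip coating, especially polylysine. Try uncoated glass and wash three times with warm PBS before fixing.

To tell these apart, image drops of beads in water and in medium, both fresh and after 2 hours at 37 °C. Clumps in water implicate the stock, while clumps only in medium implicate the dilution. If both look evenly hazy, take a cell-free coverslip through the protocol, checking before and after fixation and mounting. Use an aqueous mountant, since solvents can damage latex.

If clumping persists, precoat the beads in 1% BSA for 30 minutes and lower the dose. Don't chase every dot, as even single 40 nm beads can appear as spots around 250 nm wide.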